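This entry is for planning recoverable doses when radiolabeling microgram amounts of peptide. With about 5 μg of a technetium-99m-labeled macrocyclic peptide, an ordinary glass vial can keep over four fifths of the activity after the liquid is withdrawn. This can happen despite nearly complete labeling and a clearly negative log D. Chromatography describes only the sampled liquid, so planning from labeling yield alone can overestimate the available dose fivefold or more.

The peptide probably adsorbs to a limited number of sites on the glass, which take a large share when little is present. Hydrophobic residues might contribute, but ionic or hydrogen bonding to silanols is at least as plausible.

Check recovery by labeling your usual peptide mass and three times that mass in ordinary and silanized vials, in duplicate, at the intended volume and temperature. Count the withdrawn liquid and emptied vials, and calculate recovery as decay-corrected withdrawn activity divided by starting activity.

If recovery is poor, first try silanized glass with modestly more unlabeled peptide as carrier. For a 2 kDa peptide, one starting point is 15 μg for 740–1110 MBq, or about 100–150 GBq/μmol. Molar activity in GBq/μmol equals MBq divided by nmol of peptide, where nmol = 1000 × μg / molecular weight in daltons.

Carrier need not harm imaging. For a PD-L1-binding macrocycle labeled with technetium-99m through HYNIC with tricine and TPPTS coligands, uptake in mouse tumors engineered to express the target peaks around 100–300 GBq/μmol. It roughly halves after HPLC removal of unlabeled peptide, and also when excess carrier lowers molar activity to 1.5–15 GBq/μmol. Some carrier probably occupies binding sites outside the tumor. An excess competes with the tracer within it. For this kind of system, leave the carrier in and work at 100–300 GBq/μmol. For other tracers or models, or before moving to humans, establish the useful range by biodistribution before investing in carrier removal.

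The wall loss described here concerns heated, mildly acidic technetium labeling in glass. With other peptides, radionuclides, containers or conditions, count the emptied vial anyway, since it costs little. Ordinary glass and your usual peptide mass remain appropriate when measured recovery is high. By default, measure recovery before committing to a dose, and choose the lowest peptide mass that recovers well within the useful molar activity range.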